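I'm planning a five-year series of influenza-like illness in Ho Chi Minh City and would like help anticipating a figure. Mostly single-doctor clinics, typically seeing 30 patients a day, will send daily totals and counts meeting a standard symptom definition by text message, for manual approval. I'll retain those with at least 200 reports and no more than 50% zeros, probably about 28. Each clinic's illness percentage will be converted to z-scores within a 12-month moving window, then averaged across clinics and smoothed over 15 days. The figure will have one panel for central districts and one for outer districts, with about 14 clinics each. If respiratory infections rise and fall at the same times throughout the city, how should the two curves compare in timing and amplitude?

The two curves should rise and fall together, with no consistent lag and broadly similar amplitude.

The main thing that could obscure this is sampling noise, since one patient in 30 moves a clinic's daily percentage by more than three points. However, averaging 14 clinics over 15 days pools up to 210 reports. Even with half of them missing, independent noise falls to roughly 0.1 z-score units, small enough for substantial shared waves to show in both panels. Minor bumps will differ, and broad peaks may top out a week or two apart by chance, especially when few clinics are reporting. The same window and smoothing apply to both panels, so neither will be shifted relative to the other.

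Amplitudes should be similar because each clinic is scaled to its own mean and variability, and both panels draw on the same kind of clinic. Expect the waves to be well under one z-score unit much of the time, since daily noise inflates each clinic's standard deviation. Matching heights will indicate similar relative swings, even if absolute illness percentages differ between districts.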